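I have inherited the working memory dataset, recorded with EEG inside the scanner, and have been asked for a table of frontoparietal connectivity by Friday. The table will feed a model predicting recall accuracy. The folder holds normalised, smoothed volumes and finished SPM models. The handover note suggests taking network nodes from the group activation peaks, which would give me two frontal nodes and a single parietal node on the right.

If I use those peaks, my network inherits any gaps in that map. Was left parietal cortex even tested? EEG equipment, probably the cabling, can push local intensity under SPM's cutoff of 80% of the global mean, and one affected person removes the area for everybody. Placing a sphere there in the existing results would recover nothing.

So I will begin with all the individual masks and the group mask, measuring coverage of each candidate node and comparing holes with dark areas in the mean images.

If I find dim but usable cortex, I will multiply each person's smoothed volumes by G / M, where M is their smoothed mean and G is the average of those means, guarding against tiny denominators. Then I will refit both levels and recheck coverage. Shared dimming would persist, so leftover holes need a lower intensity threshold plus an explicit brain mask.

Only then can I pick nodes. Rescaling has little validation and cannot improve temporal signal-to-noise ratio, so I will compare that ratio across hemispheres and regress connectivity on 1 − M / G. Unrecoverable nodes get labelled not assessable.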